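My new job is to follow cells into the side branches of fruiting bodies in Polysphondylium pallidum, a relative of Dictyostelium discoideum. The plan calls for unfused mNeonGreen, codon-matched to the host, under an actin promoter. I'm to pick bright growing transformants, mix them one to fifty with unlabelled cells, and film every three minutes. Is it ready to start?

Poor translation of a foreign gene would be most people's worry, but the codons are already matched. I'm less comfortable trusting a marker across a developmental transition, because cells that remodel their protein contents may remove the marker too. Here I expect only scattered green cells anyway, so I could lose most of them unawares and track an unrepresentative remainder.

In D. discoideum, mNeonGreen with a free C-terminus, including the unfused protein, can go mostly dark by the slug stage, perhaps through degradation. Results are mixed even there, and for Polysphondylium this is only a suspicion.

Putting a partner after mNeonGreen is an option for fusions, but for a standalone marker the candidate is Achilles. I'll express each fluorophore from the same vector and promoter, and inspect about ten whole, undiluted structures apiece at identical settings. After subtracting background, I'll divide their median brightness by that of growing cells. If mNeonGreen keeps a much smaller share, I'll do the tracking with Achilles.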